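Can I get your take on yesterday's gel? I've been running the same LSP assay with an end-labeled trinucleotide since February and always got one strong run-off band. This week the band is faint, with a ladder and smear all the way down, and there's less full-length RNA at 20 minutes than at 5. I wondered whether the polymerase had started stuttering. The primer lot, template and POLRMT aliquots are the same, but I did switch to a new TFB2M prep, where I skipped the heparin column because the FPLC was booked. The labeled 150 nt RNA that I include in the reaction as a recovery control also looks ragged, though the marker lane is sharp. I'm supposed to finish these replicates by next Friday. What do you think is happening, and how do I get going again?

This looks like RNase in the new TFB2M prep, which the heparin column would normally have removed. Stuttering wouldn't damage your ready-made 150 nt control or make full-length RNA disappear between 5 and 20 minutes, and the sharp marker argues against a gel problem.

You can confirm it in an afternoon. Incubate the control RNA in reaction buffer with no protein, new TFB2M, its storage buffer alone, your other proteins, and old TFB2M if any remains. Use your usual concentrations and temperature, and sample at 0, 5 and 20 minutes. Decay only with the new TFB2M settles it. If the no-protein lane also decays, replace the water, buffer and BSA first.

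I'd put the prep over heparin now. You don't need the FPLC, since a 1 mL cartridge with a syringe, or gravity resin, will do. Dilute to your usual loading salt, typically 150 to 200 mM NaCl, wash with 10 to 20 column volumes, and elute in 100 mM steps up to 1 M, using your old trace to anticipate the peak. Test fractions against the control RNA before pooling, and sacrifice the shoulders if necessary. Then exchange into your normal storage buffer, because extra salt will suppress initiation, and freeze small aliquots. If nuclease persists, follow with size exclusion or cation exchange.

Meanwhile, try murine RNase inhibitor at 1 U/µL with fresh DTT. It blocks RNase A-type enzymes but misses the usual E. coli nucleases, so rely on it only if the control stays intact. Borrowing a proven TFB2M aliquot would be quicker still.

Next Friday is realistic if you allow two days for cleanup and testing. Book the FPLC and start a backup culture today in case you need a fresh prep. Before resuming, titrate the cleaned TFB2M to match your earlier run-off yield, then use that batch for all remaining replicates and repeat any made with the contaminated material.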